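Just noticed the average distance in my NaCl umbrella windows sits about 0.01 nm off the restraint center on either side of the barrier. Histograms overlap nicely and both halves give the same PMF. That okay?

Yes, that's okay, and it's what you should expect. Each window settles where the pull of the spring balances the slope of the free energy, so its average only sits at the restraint center where the profile is flat. Near a barrier, the averages shift downhill, toward shorter distances on the contact pair side and longer distances on the solvent-separated side.

The size of the shift is roughly the local slope divided by the force constant. For example, with a spring of 5,000 kJ/mol/nm², a 0.01 nm offset corresponds to a slope of 50 kJ/mol/nm, which is quite ordinary on the flanks of the NaCl barrier. WHAM and MBAR account for this when they remove the bias, so keep the original restraint centers in your input rather than replacing them with the measured averages.

Offsets become a problem when windows slide so far off the barrier that they leave a poorly sampled gap at the top, in which case you would add a stiffer window there. Your good overlap rules that out, and the agreement between halves is good evidence of convergence for a simple ion pair. There's no need to rerun anything or tighten the springs.

When you make the final plot, check whether your analysis has removed the radial entropy term. If you restrained the full three-dimensional distance, the raw profile keeps drifting down at large separation simply because more volume is available there. Adding 2RT ln(r) removes that drift, and gmx wham doesn't do it for you. Then set the zero in the flat outer region, add bootstrap error bars that account for time correlation, and you can report the PMF.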